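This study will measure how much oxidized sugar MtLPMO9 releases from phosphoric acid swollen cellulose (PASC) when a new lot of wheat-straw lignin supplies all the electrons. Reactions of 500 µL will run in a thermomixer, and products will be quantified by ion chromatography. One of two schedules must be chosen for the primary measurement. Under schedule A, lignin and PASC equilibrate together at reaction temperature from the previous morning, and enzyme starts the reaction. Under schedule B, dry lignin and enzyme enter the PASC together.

Oxidized sugar accumulates as the enzyme cleaves cellulose using electrons from soluble compounds, probably phenolics, released by the lignin. The reading also reflects what happened to the mixture beforehand. Keeping this lignin with PASC for 24 hours at 50 °C ahead of the enzyme lowers the yield, even when no liquid is discarded. The lignin might change, or it might coat the cellulose, but the cause is unsettled. Schedule A could thus undervalue the new lot, so B will be primary. Because laboratories get differing results, we will verify the choice as follows.

1. Each reaction will contain 10 mg PASC (2% w/v), 5 mg lignin (10 mg/mL) and 0.25 mg enzyme (25 mg per gram of PASC).
2. On the first day, we will prepare six schedule A tubes without enzyme and keep them sealed at 50 °C for 24 hours.
3. On the second day, three will receive enzyme, and three will receive buffer as blanks. Alongside them, three schedule B tubes will receive unsoaked lignin and enzyme together, and three B blanks will receive unsoaked lignin and buffer.
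4. All twelve tubes will run for 24 hours from that moment, at 50 °C and 1100 rpm, and will be stopped and analyzed identically.
5. We will subtract each schedule's mean blank from its reactions, then report the individual values, mean and standard deviation.
6. We will calculate the corrected mean of B minus that of A. A positive difference exceeding the replicate scatter will count as yield lost to equilibration.

Any reference reaction with 1 mM ascorbate is expected to outperform isolated lignin on PASC, so that gap will not count as faulty assembly.

Schedule A will be allowed in later work only if its yield equals or exceeds that of B. The headline value for this lot will come from schedule B.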